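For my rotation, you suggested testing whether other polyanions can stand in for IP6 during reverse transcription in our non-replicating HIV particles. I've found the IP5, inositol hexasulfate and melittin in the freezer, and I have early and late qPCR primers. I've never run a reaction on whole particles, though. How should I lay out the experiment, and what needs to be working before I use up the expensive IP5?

First get a reproducible IP6 response, ideally about tenfold in late DNA on two separate days, before touching the IP5.

Treat the particles with DNase to remove transfection plasmid, pellet through 20% sucrose, measure p24 and freeze single-use aliquots. Start with 20 µL reactions containing 10 ng p24, 20 mM Tris pH 7.5, 150 mM NaCl, 2 mM MgCl2 and 50 µM each dNTP. Incubate overnight at 37°C, then purify the DNA.

- Titrate melittin at about 3, 10 and 30 µg/mL, with and without 50 µM IP6, and keep the dose giving the best separation. Don't choose by yield alone, since too little melittin can allow late DNA without added IP6, possibly because leftover membrane protects the core.
- Check that no-dNTP and RT inhibitor controls sit roughly a hundredfold below the IP6 signal. If they don't, repeat the DNase treatment.
- Confirm that both primer pairs give good standard curves. Early DNA should depend less on IP6 than late DNA does.

Next, run IP6 and hexasulfate at 0, 1, 3, 10, 30 and 100 µM in triplicate. Once that works, add IP5 alongside a fresh IP6 curve, which takes only about 10 nmol. Compare half-maximal concentrations, plateaus and late-to-early ratios.

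Neutralize the stocks and add polyanion before melittin, since exposed cores decay quickly. Leave out ATP, which at high concentrations can mask the effect. If melittin proves erratic, try 0.1% Triton X-100.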